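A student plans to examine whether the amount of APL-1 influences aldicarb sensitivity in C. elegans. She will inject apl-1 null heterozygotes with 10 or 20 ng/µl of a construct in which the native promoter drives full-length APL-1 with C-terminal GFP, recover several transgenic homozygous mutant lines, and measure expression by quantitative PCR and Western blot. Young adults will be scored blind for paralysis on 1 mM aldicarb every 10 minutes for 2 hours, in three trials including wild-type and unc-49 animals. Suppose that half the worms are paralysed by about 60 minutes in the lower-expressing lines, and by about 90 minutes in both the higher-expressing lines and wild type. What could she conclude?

All the APL-1 in the rescued animals carries GFP on its cytoplasmic tail, a region involved in trafficking and adaptor binding. Could the tag, then, explain the early paralysis? If it abolished the relevant function, the higher-expressing lines should be hypersensitive too. They make the same fusion protein, yet reach half paralysis at 90 minutes, just like wild type. A slight loss of activity could shift how much protein is needed, but the difference between the lines would still come down to amount.

She can therefore conclude that aldicarb sensitivity depends on APL-1 level, given consistent results across lines and trials and the expected rapid paralysis of unc-49 animals. Lower expression is enough for survival but leaves worms hypersensitive, paralysing in about two-thirds of the normal time, while higher expression restores the normal response. This fits a role for APL-1 in restraining net cholinergic excitation of muscle. A levamisole assay would be a natural next step to help distinguish altered acetylcholine release from altered muscle responsiveness.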